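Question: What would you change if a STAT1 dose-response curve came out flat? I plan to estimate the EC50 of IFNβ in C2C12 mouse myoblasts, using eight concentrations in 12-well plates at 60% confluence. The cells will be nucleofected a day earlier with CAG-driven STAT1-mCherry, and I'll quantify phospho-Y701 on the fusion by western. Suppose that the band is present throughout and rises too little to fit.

Best answer: Your sensor is itself a member of the pathway, and that promoter will probably push it well beyond its natural level. Sensors like that can turn on with no input. The response then sits on a raised floor, which squeezes the curve however widely you vary the stimulus.

In mouse embryonic fibroblasts, too much STAT1 can be enough for Y701 phosphorylation, even without the type I interferon receptor. The equivalent in your plates would make the myoblasts seem much less responsive than they are. I can't say that it happens in C2C12, since tagged STAT1 stays quiet at rest in some other lines and the difference hasn't been explained.

Before extending the interferon range, test for it. Put a few plasmid amounts into parental and Ifnar1-knockout myoblasts, and give each either no IFNβ or your top concentration. Add mCherry-only and no-DNA wells. Don't just assume that the DNA is inducing interferon: that should show up with mCherry alone and need the receptor, whereas an overexpression artifact should follow STAT1 dose and remain in the knockout. Weaker expression might restore your range, though this is unproven. Unless you need the fusion, build the final curve from native phospho-STAT1 over total STAT1 in untransfected cells.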